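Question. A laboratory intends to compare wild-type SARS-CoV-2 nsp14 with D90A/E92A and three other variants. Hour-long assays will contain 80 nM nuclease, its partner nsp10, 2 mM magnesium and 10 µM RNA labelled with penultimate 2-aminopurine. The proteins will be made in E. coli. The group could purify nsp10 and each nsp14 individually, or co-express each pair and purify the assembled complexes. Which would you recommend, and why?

Model answer. The set includes a presumed negative whose signal, should there be one, would have two explanations. An impaired catalyst and a trace contaminant can both generate product slowly, and telling them apart requires changing something on which only one depends. Here that is nsp10, which stimulates nsp14 but should not stimulate a bacterial RNase. Preassembled complexes forfeit this comparison. A rising double mutant might then be dismissed as dirty, and its signal wrongly subtracted from the other variants.

The risk is credible because the inactivity of D90A/E92A is contested. An nsp10-dependent lag and slow rise can occur with this reporter, whereas other laboratories' FRET and gel assays are negative, with no established explanation. The group must measure its own preparation.

It should purify the subunits individually, then assay 800 nM nsp10 alone, each nuclease alone at 80 nM, and each mixture, taking substrate without enzyme as zero. Comparable activity in a single component suggests contamination. Activity emerging on reconstitution supports intrinsic catalysis, but cannot exclude wild-type carryover. The same mutant stock should be checked by FRET or gel, and the outcome reported with its conditions and detection limit.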